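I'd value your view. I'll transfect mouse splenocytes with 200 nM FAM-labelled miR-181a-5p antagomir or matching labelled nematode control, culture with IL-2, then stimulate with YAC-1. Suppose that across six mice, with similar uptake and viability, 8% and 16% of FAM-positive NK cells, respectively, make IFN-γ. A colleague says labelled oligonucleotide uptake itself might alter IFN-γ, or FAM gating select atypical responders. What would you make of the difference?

The readout counts NK cells that carry fluorescein and stain for IFN-γ. FAM reports cell-associated oligonucleotide, including material on the surface or in endosomes, so it does not guarantee inhibition of the microRNA. Including such cells would tend to dilute a real effect.

Uptake could alter responsiveness, and the FAM gate could favour unusually active cells. However, both arms share the label, dose, transfection and gate, with similar uptake and viability. If the antagomir sequence did nothing, both should give about the same percentage, however atypical the gated cells were. These effects would need to differ enough between matched arms to halve the response, and nothing suggests that they do. Similar FAM brightness also makes spillover into the IFN-γ channel an implausible source of the gap.

A sequence-specific side effect, such as off-target binding or unequal innate sensing, is not fully excluded by one control. It is less likely than the intended action, since the usual 2′-O-methyl chemistry dampens RNA sensing and the direction fits miR-181's role in supporting lymphocyte activation. A second inhibitor or derepression of a known target would strengthen the attribution, although closely related miR-181 family members may also be inhibited.

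The best reading is that the antagomir halves the proportion of FAM-positive NK cells making IFN-γ, from 16% to 8%, supporting a positive role for miR-181a-5p under these IL-2 and YAC-1 conditions. The matched control answers the colleague's objections, with gating limiting only how far the effect size extends to all NK cells.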